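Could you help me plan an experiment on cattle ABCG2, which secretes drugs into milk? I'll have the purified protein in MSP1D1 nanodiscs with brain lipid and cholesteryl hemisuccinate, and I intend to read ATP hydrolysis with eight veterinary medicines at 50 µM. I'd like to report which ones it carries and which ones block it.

Calling every decrease a block could put a transported medicine on the wrong list. With human ABCG2, 50 µM topotecan reduces hydrolysis in discs like yours, although it is transported and stimulates in liposomes. Check for this in the cattle protein too.

Move every medicine that reduces your rate into an ABCG2 liposome assay, using the same liposomes without drug as the baseline. Then measure that medicine's own uptake with and without ATP. List it as carried if ATP drives uptake, and leave it unassigned if an unvalidated uptake assay shows nothing.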